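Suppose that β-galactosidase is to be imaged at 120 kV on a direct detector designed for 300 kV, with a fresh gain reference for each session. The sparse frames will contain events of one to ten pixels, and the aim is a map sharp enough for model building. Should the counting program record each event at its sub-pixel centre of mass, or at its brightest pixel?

Uneven pixel sensitivity could bias either rule, but the fresh gain references deal with that. What remains is that one estimator must serve signals of very different extent. Averaging works well on a compact spot, whereas in a sprawling, asymmetric one, even faint outskirts have leverage because they lie far away.

In this detector's larger events, those outskirts are probably due to backscattering. They shift the centre of mass, while the peak appears to stay near the entry point. The seemingly more precise rule thus sacrifices detail needed for the model.

Choose by size. Below about five pixels the rules perform similarly, so keep centroids. From five upward, the brightest pixel is clearly better. If only points can be stored, use it and flag those events for separate frequency weighting. If fractional counts are allowed, improve on both by spreading each large event uniformly, so that an eight-pixel event adds one eighth to every pixel it touches. Verify the cutoff and ranking on the detector in use.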